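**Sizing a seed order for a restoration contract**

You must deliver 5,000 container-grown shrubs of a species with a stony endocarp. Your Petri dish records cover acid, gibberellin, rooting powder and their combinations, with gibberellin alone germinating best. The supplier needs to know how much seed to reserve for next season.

Dividing 5,000 by the best dish rate could leave you with a fraction of the crop. In irrigated pots, gibberellin alone may fail while an apparently inferior combination succeeds, possibly because hormone washes off unscarified stones. This is not established across species, so check yours. Grow untreated, single-treatment, acid-plus-gibberellin and full-combination groups, about 70 seeds apiece, under normal nursery care for two months or longer. Adopt the treatment with the highest fraction of live seedlings there, divide 5,000 by that fraction, and add a margin for uncertainty and later losses.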